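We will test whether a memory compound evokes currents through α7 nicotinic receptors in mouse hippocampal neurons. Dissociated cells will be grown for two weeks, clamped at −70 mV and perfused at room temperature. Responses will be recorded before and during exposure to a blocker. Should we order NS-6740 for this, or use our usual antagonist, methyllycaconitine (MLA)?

A blocker test can mislead when tissue stands between reagent and target, because an unreached cell looks insensitive. Kidney collecting ducts, for example, seem unresponsive after calcium dye is injected under the organ's capsule, probably because little reaches them. In living mice, MLA at 10 mg/kg may occupy only about 16% of brain α7 receptors, against about 98% for NS-6740, so its failure is inconclusive. Labs' findings vary, and anyone dosing systemically should check occupancy.

That shortfall depends on a blood-brain barrier, which dissociated cells lack. The solution touches their receptors directly, so use MLA.

1. Record stable responses to brief pulses of compound.
2. Perfuse MLA at a standard selective concentration, such as 10 nM, for several minutes, and repeat the pulses.
3. Wash out, follow recovery and report the fraction of current blocked.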